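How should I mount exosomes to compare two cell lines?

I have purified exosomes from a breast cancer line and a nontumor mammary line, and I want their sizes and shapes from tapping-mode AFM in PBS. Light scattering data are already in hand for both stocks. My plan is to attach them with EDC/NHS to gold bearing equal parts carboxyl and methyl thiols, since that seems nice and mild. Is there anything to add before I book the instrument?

Best answer: Switch to poly-L-lysine and glutaraldehyde on mica. You might expect a polycation to spread vesicles more, but your monolayer is likely to capture fewer and leave them shorter. Softer tumor exosomes may flatten most, confounding your comparison. Even volume-corrected diameters can be about half what they should be, perhaps because vesicles burst or large ones never stick.

Treat cleaved mica with 100–200 µL of 0.01% poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde, then 15 µL of exosomes in amine-free buffer. Each incubation takes 30 minutes and ends with a PBS rinse. Image wet within a day, using a cantilever near 0.1 N/m.

Take height H and tip-corrected diameter D for about 100 particles per line, and plot H/D against (D²H)^(1/3). A downward slope means bigger vesicles flatten more. Mean H/D alone misleads because fragments look round too.

This advice rests on little evidence, so check your sizes against the scattering data, remembering that scattering overweights large particles. Describe the shapes as immobilized, since even this mica leaves H/D around 0.6–0.7.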